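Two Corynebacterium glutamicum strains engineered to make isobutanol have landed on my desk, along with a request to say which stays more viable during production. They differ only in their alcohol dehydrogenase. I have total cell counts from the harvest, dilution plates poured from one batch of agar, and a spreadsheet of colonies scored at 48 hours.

Cells injured by their own product can take days to form colonies, and near-identical strains can differ in that delay. My spreadsheet may therefore mix recovery speed with survival, and the apparent loser could finish well ahead. I need to keep these plates moist and mark new colonies daily until neither strain has added any for two consecutive days. I will allow at least five days, though that is only a guess for this species. Then I can compare final colony-forming units per total cell, noting each strain's recovery time separately.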